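A primer's own sequence can turn up in libraries meant to record where RNA molecules begin. Possibly the copying enzyme runs to the primer's free end and jumps to another template, making a byproduct that passes for a real tag. A bulky group on that end suppresses it.

The general point is that a preparation step can do more than its assigned job, creating species that the sample never held.

**Exercise**

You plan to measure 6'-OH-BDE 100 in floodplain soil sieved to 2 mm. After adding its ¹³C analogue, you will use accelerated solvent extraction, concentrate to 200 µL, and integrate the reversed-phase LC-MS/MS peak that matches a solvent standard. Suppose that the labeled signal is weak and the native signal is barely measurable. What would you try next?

**Solution**

Extraction, like the enzyme, is expected to do one thing but may also generate a new form. The analyte corresponds to the primer, as the material acted upon. In sediment analysis, native and labeled 6'-OH-BDE 100 both convert to a slightly earlier-eluting, unidentified OH-pentaBDE, and this extraction enhances the change. Suspect the same in soil, where it would lower apparent recovery and could hide real contamination.

The remedies differ, however. The library byproduct is false signal to be prevented, whereas this product represents analyte that should be counted.

Run an extracted soil spike beside a solvent standard, looking for an enhanced early peak in both channels. If it is absent, investigate ordinary losses. If it is present, use each injection's labeled channel to locate both peaks, and require native peaks to coelute and show the confirmation transition. For standards, blanks and samples, divide native parent plus product by labeled parent plus product.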